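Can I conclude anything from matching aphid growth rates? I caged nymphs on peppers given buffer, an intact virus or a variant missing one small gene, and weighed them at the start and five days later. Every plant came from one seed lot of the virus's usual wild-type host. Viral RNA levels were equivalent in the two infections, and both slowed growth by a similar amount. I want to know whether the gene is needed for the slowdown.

Most people would compare relative growth rates, (ln final weight − ln initial weight)/days, and that is right here. Matching growth can mislead when a host mutation was used to equalize titers, since the mutation may switch aphids from feeding less to being poisoned. Your titers already match in wild-type peppers, so there is no substitute background to validate. Estimate the difference between infections, using plants as replicates. If its confidence interval excludes a meaningful difference, report that the gene is unnecessary for the slowdown in this host.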